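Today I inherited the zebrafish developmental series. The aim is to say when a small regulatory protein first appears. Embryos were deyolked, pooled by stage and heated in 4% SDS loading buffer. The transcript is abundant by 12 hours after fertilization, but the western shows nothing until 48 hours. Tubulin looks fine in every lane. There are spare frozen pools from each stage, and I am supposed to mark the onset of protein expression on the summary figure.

The first visible band tells me when the recovered protein crosses my detection limit. That could be well after the embryo starts making it, because hot SDS does not guarantee complete extraction. A partial loss would leave a strong late band visible while erasing a weak early one, and tubulin would look the same either way.

So the onset has to wait for an extraction test. I will take two matched pools per stage, including 48 hours as my positive. One gets our usual buffer, and the other gets the same recipe containing 300 mM NaCl. After identical sonication and heating, I will load equal embryo equivalents on one gel and compare whole, unsaturated bands relative to tubulin.

The case for salt rests on qualitative evidence for RGC-32 in B cells, so it may not carry over to fish. If earlier bands appear repeatedly, I will verify them by knockdown and redo the series with salt. Otherwise I will keep our buffer and label the early stages "undetectable under these conditions."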